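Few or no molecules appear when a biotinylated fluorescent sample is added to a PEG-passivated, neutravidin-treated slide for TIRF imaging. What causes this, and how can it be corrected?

The usual cause is a broken link in the biotin-neutravidin tether, most often too little biotin-PEG on the glass. First confirm focus and TIRF angle with fluorescent beads, then add a proven biotinylated fluorescent oligo at 50 to 100 pM.

If that control also fails, suspect the surface:

- The biotin-PEG may have coupled poorly because its NHS ester hydrolysed or the aminosilane aged. Remake slides with fresh reagents and 2 to 5% biotin-PEG at least as long as the mPEG, dissolved just before use in 0.1 M bicarbonate, pH 8.5.
- The neutravidin may be inactive. Apply a fresh 0.2 mg/mL solution for five minutes, then rinse well.

If the control works, suspect the sample:

- Free biotin left from labelling or purification may be filling the sites, so desalt twice or dialyse.
- The sample may be too dilute or lost to tube walls. Dilute it freshly with 0.1 mg/mL BSA and step up towards 1 nM.
- Its biotin may be missing or buried. Check by streptavidin gel shift, then relabel or lengthen the linker.

Spots that appear and quickly vanish suggest bleaching, so lower the power and add an oxygen scavenger with Trolox. For nucleic acid samples, glass coated with 1 mg/mL biotin-BSA and then neutravidin is a good stopgap.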